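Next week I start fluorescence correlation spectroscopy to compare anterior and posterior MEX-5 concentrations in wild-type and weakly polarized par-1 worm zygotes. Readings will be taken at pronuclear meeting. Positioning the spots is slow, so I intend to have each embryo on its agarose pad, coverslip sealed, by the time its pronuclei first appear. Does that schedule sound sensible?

Align the instrument beforehand and mount later. Your schedule squeezes embryos while polarity is forming, which can scatter mutant values even when wild type looks fine, whatever the detector.

Let them polarize in the adult. For both strains, use only zygotes whose maternal pronucleus is already migrating, up to pronuclear meeting, as the coverslip touches down. Visible pronuclei alone are insufficient. Replace younger or doubtful embryos instead of waiting.

This advice derives from a single par-1 mutant, so check yours by comparing the mean and scatter at meeting after early versus late mounting.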